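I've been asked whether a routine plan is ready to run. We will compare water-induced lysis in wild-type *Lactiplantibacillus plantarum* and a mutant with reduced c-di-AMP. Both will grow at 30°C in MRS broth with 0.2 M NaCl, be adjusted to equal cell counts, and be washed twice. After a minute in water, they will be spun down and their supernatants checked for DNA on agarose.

Most people would ask about unequal input, but the matched counts take care of that.

What holds my attention is that the cells spend hours in one environment and only a minute in the one we're testing. A physiological state built up over generations needn't vanish with a rinse. Mouse melanoma cells that have grown crowded form tumours poorly even when viability is high, probably because they arrive in the animal already shifted toward slower growth.

Our equivalent of the crowded dish is the rich, salted broth, although I suspect it would flatter these cells. In *Lactococcus lactis*, the final medium decides whether the low-c-di-AMP defect shows: glucose-M17, heart infusion or added NaCl can hide it despite washing, and unsalted glucose-yeast extract broth (GY) brings it out. Growth probably sets the turgor they take into water. We could get two blank lanes and wrongly dismiss the mutation.

So I won't sign off yet. This is another species, and it needs a pilot. I'll keep the current broth for starters, dilute each strain 1:100 into both that broth and unsalted GY, and shock them together at OD600 0.5. Mutant cultures in GY with 0.05–0.2 M NaCl will serve as rescue controls. If the mutant won't grow unsalted, I'll find the lowest concentration that permits growth and use it for both strains.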